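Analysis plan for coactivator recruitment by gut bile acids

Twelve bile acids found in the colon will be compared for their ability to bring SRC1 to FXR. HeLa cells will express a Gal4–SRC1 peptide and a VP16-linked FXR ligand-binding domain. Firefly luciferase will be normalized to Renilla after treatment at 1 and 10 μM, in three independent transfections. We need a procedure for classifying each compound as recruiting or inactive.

No compound will be classed as inactive until it has been tested with cotransfected RXR. In this system, chenodeoxycholic and lithocholic acids at 10 μM give an SRC1 signal with added RXR and none without it. Obeticholic acid responds weakly even without it, so a working positive control would not validate the negatives.

A qualifying plate will cross vehicle, obeticholic acid and chenodeoxycholic acid with the presence or absence of an RXR plasmid fused to neither hybrid domain. Total DNA will be equal throughout. Empty VP16 vector plus RXR will receive the same treatments.

For each transfection mix, fold induction will be the normalized signal with ligand divided by that mix's own vehicle signal. Vehicle values will also be reported, so that baseline shifts remain visible. Induction that is matched in the empty VP16 wells will not be attributed to FXR.

If an FXR-dependent response requires RXR, we will titrate to the lowest effective dose and fix it for all twelve compounds. Classifications will then come from those wells and be stated as recruitment in the presence of RXR.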